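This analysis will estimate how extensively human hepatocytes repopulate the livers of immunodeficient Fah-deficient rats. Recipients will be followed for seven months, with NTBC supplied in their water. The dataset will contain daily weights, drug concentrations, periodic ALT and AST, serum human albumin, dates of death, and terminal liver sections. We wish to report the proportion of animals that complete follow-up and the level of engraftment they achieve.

Each late measurement comes from a rat that has survived many rounds of liver injury, so the rescue rule determines which data exist. Weight-triggered rescue tends to come too late in rats, whose weight does not dependably follow their liver enzymes. Dose reduction alone also fails to keep them alive.

Exposure is therefore prespecified. After maintenance on 5 mg/L, rats will receive retrorsine (30 mg/kg intraperitoneally) on day −14 and 2.5 million cells intraportally on day 0. **From day −7 onward, 7 days at 0.2 mg/L will alternate with 4 days at 5 mg/L.** Welfare concerns permit earlier rescue or euthanasia. Any extension counts as a deviation, because nine-day phases can be fatal to about half.

As prior evidence is slight, an untransplanted pilot will verify concentration and then duration against survival, enzymes and fibrosis, with Ki67 confirming retrorsine's effect.

We will report survival among all recipients, individual albumin curves, and human-marker-positive fractions from whole sections of three lobes. Outcomes will be attributed to the whole regimen, since this design cannot isolate scheduling.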